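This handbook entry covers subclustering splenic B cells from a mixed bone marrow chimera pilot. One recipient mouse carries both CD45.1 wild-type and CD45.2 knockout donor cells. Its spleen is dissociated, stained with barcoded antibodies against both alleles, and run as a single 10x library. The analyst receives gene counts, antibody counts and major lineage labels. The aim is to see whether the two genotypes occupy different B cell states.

When genotypes are prepared as separate libraries, Cmss1 and Cdk8 can rise across one of them and split clusters. That design calls for excluding them with Gm42418 and Malat1 and checking unrelated lineages for matching shifts. Here both genotypes share a library, so follow the routine procedure.

1. Remove poor-quality cells and doublets, because both can form misleading clusters.

2. Call genotypes from the antibody counts, so that the labels are independent of the expression being compared. Note which allele the host carries, since residual host cells will share that label.

3. Subset the B cells and reselect variable genes with the standard exclusions, so that PCA reflects variation within this lineage. No between-library screen is needed.

4. Scale, run PCA and cluster without integrating by genotype, because integration could erase the difference of interest.

5. Compare markers and genotype proportions. Retain knockout-associated changes shared with other lineages, since library preparation cannot explain them.

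6. Report the findings as preliminary, because one recipient cannot show variation between animals.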